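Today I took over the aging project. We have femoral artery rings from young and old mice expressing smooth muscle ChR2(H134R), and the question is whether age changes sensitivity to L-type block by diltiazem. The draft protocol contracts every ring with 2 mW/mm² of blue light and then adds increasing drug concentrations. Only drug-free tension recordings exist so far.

What would complete block look like under this protocol? It might leave most of the tension standing, because intense light seems to deliver calcium through ChR2 itself. An age difference in opsin expression could then pass for a difference in diltiazem sensitivity. The calcium route is inferred, but I can measure how much contraction escapes block.

Each age group therefore needs two light-response curves, one without drug and one with 1 µM nifedipine, verified against KCl. I'll cover 0.01 to 7 mW/mm² at the tissue, with fine steps under 0.2, waiting seven minutes for each slow plateau.

After fitting T = Tmax/[1 + (EL50/I)^s] for maximum Tmax, midpoint EL50, and slope s, I can compute the blockable share, 1 − T(blocked)/T(control), at every intensity I. The last intensity retaining 95% block is that group's upper limit. Diltiazem testing goes on fresh rings below the lower of the two limits, even if I sacrifice roughly two thirds of the force.

The draft setting also risks raising intracellular pH. Unless I show that pH is stable, I won't exceed 0.1 mW/mm².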